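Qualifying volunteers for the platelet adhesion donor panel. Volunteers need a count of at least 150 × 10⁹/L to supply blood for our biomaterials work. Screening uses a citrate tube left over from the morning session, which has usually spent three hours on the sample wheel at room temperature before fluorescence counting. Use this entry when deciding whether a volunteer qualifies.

1. Multiply the raw count by 1.1, because citrate dilutes blood.
2. After three hours of rotation, also divide by 0.70. Turning roughly doubles clumping losses to about 30%, so allowing 10–20% rejects suitable volunteers. A dilution-corrected 116 suggests a normal count near 165.
3. Record both values, but decide on a promptly counted redraw, because individual losses vary.
4. Prefer EDTA, which tolerates rotation, unless the volunteer clumps in it.
5. Otherwise, count citrate immediately or stand magnesium sulfate upright. The latter is stable at rest but loses similarly on the wheel.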